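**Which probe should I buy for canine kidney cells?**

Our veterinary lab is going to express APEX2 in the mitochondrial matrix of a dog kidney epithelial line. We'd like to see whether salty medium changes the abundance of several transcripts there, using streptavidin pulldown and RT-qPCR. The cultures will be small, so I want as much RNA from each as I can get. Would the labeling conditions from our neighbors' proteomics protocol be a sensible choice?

**Best answer:** The proteomics dose, 0.5 mM biotin-phenol, restricts how much RNA you get back. That is established in cultured human cells, and I would work on the same assumption for dog cells. In the human system, either biotin-phenol or biotin-aniline at 5 mM boosts recovery, but only biotin-phenol substantially raises off-target RNA. Ten seconds of peroxide also delivers nearly the yield of sixty. Buy biotin-aniline, incubate your cultures with 5 mM for half an hour at 37°C, then give 1 mM peroxide for 10 seconds before quenching and extracting immediately.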